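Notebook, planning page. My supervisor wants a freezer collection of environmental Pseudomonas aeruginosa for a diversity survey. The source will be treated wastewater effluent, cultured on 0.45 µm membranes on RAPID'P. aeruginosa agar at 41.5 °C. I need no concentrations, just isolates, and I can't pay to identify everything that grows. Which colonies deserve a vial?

Picking straight into vials would waste space, since about a third of blue, green or brown colonies from effluent on these plates are other organisms. I still want all three colours, as most true ones are brown-tinged.

I'll first restreak each on the same agar, at most eight per plate, for 21 ± 3 hours at 41.5 ± 1 °C. Roughly a quarter won't regrow, and very few of those are P. aeruginosa. About a tenth of the remainder are still wrong, so I'll identify the survivors and freeze the confirmed ones.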